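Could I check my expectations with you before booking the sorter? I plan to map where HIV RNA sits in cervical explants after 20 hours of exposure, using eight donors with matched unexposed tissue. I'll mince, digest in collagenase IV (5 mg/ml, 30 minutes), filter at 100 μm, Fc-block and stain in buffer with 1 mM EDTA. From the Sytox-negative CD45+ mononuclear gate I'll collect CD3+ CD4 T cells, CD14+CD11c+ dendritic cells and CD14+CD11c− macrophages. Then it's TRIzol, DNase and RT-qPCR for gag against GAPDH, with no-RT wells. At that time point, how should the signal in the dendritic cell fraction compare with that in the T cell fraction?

A gag RT-qPCR responds to unspliced viral RNA, whether newly transcribed or packaged in virions that are bound to or held inside a cell. The no-RT wells check for DNA and the unexposed tissue sets the background, but neither separates capture from infection. Twenty hours barely allows one replication cycle in activated T cells, and most tissue T cells are slower, so few will yet be making much RNA. CD14+CD11c+ cells, meanwhile, can bind and internalise virions throughout the exposure. They would therefore give a signal even if no replication occurred.

One concern is that infected T cells could enter the myeloid fractions as sorting errors or conjugates. If dendritic cells held no virus themselves, contamination of a few percent would give roughly a few percent of the T cell signal. To match or exceed that signal, the passengers would need to carry tens of times more gag than the average sorted T cell. Conjugates can favour infected cells, but strong producers should be scarce this early, and digestion and EDTA disrupt many contacts. With ordinary singlet gating and CD3 exclusion, carryover is unlikely to determine the ranking.

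Normalisation also affects the comparison. Myeloid cells generally contain more GAPDH RNA than small resting lymphocytes, so gag relative to GAPDH may understate their load per cell, perhaps severalfold. That could narrow a dendritic cell excess but would not create one, and the sorter's cell counts provide a second denominator.

The dendritic cell fraction should most likely show more gag than the T cell fraction, which may be near the detection limit in some donors. Macrophages will probably be positive too. The sort suits the aim of locating HIV RNA, with the early myeloid signal read mainly as captured virus. A claim of productive infection would additionally need spliced transcripts or a reverse transcriptase inhibitor comparison.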